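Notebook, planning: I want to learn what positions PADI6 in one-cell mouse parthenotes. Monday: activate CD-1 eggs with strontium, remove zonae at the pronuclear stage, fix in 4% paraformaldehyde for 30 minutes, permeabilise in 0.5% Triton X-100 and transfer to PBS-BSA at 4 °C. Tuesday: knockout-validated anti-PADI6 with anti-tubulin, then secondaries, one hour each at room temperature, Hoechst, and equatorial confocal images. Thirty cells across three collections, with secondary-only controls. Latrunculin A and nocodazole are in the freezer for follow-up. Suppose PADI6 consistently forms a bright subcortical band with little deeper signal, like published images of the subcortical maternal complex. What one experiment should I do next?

The tempting move is latrunculin, since a subcortical band suggests anchoring to actin. But a drug experiment only makes sense if the band shows where the protein is, and so far it shows where the antibody ended up.

Specificity worries me little, given the knockout validation and secondary-only controls. The zonae are gone, so they can't be trapping antibody at the edge. Optical loss with depth is also a weak explanation, because mouse eggs are fairly transparent, and crisp pronuclear Hoechst would show that light gets in and out.

What happens during that hour in primary bothers me more. PADI6 is extremely abundant in eggs and associated with the cytoplasmic lattices, and I'm staining a crosslinked sphere about 75 micrometres across. Incoming antibody will be captured by the first epitopes it meets, advancing only as those fill up. With antigen in large excess, that front might travel just a few micrometres before I wash, and the secondary faces the same obstacle. Uniform PADI6 would then give a bright shell in all thirty cells. Published whole-mount images could share the artefact, so agreement with them doesn't reassure me. Nor would deep tubulin staining, because that antibody passes through without being consumed by PADI6.

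This would also muddle the drugs. Anything that loosened the cortex or changed extraction could shift the staining front and look like relocalisation. Longer incubation might broaden the band, but an unchanged band could simply mean I still had too little antibody. I need the centre and the edge to have equal access from the first minute.

Next I'll cryosection identically activated and fixed parthenotes and stain the cut faces with the same antibodies, alongside whole mounts from the same collection. A rim that persists in equatorial sections would be real enrichment worth perturbing, whereas signal across the section would mean my staining created the band. I think the second outcome is more likely than not, so the drugs stay frozen.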